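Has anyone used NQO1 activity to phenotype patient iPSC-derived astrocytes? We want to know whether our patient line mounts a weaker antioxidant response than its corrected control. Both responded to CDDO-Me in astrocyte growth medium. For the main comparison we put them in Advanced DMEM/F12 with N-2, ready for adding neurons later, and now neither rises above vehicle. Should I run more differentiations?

Check your unnormalised vehicle values first. That medium can raise basal Nrf2 in primary human astrocytes so far that Keap1-directed drugs give essentially no induction, and more differentiations would only repeat the ceiling. This is unverified for iPSC-derived cells, so test both lines in growth medium, your current medium and Neurobasal/B-27, with and without 10 nM CDDO-Me for 30 hours. Elevated vehicle activity plus a flat response points to saturation. If you see it, switch bases before altering supplements, and compare genotypes where the control line keeps its low baseline and responds.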